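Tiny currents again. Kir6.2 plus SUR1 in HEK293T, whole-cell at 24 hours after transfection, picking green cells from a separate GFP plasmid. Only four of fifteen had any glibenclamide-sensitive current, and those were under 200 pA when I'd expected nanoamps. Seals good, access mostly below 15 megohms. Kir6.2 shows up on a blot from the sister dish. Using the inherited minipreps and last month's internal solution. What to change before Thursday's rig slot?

My first bet is ATP inhibition. Make fresh internal with 0 to 0.3 mM ATP, 0.3 mM MgADP and about 1 mM free magnesium, and allow five minutes of dialysis. Apply 300 µM diazoxide, then 10 µM glibenclamide. Large currents mean the channels were simply closed.

If they stay small, address these next:

- SUR1 may be limiting. Kir6.2 stays in the ER without it, so your blot doesn't establish surface expression. Transfect Kir6.2, SUR1 and GFP at 1:3:0.3 by mass and record at 48 hours.
- The minipreps may be degraded or wrong. Digest both today, send them for whole-plasmid sequencing, and re-prep if suspect.

Change both the internal and transfection for Thursday. Glibenclamide washes out poorly, so clean or replace the tubing and use a fresh coverslip after each application, or substitute reversible tolbutamide.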